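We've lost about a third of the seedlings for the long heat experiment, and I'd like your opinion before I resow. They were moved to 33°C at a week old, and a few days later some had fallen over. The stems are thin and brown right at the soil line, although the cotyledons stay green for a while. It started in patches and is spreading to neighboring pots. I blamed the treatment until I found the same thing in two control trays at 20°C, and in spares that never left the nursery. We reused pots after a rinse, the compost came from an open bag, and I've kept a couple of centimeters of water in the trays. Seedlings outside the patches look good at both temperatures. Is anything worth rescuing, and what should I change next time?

This is almost certainly damping off, probably Pythium or Rhizoctonia, encouraged by standing water and introduced with the pots or compost. The affected controls and nursery spares rule out heat as the cause.

Collapsed seedlings won't recover, so discard those pots and their immediate neighbors. Healthy plants from unaffected trays can be kept separately for seed or a pilot, but I'd resow the experiment, because hidden root infection could distort the heat response.

1. Stop leaving water in the trays. Water from below for 15 to 20 minutes, drain, and let the surface dry slightly between waterings. Check the 33°C pots daily.

2. Use new pots, or scrub the old ones, soak them for 30 minutes in one part household bleach to nine parts water, and rinse. Clean the trays and shelves too, especially in the nursery.

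3. Open fresh compost and mix in about a quarter perlite.

4. Sow thinly, with 25% extra, across several small trays so one outbreak can't reach everything. Remove lids once the cotyledons open.

5. Control any fungus gnats, which can spread infection.

If the design allows, start the heat at 10 to 14 days, when seedlings are sturdier. Should the problem return, pasteurize the compost and send freshly affected seedlings to a diagnostic lab, since the two pathogens need different fungicides.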